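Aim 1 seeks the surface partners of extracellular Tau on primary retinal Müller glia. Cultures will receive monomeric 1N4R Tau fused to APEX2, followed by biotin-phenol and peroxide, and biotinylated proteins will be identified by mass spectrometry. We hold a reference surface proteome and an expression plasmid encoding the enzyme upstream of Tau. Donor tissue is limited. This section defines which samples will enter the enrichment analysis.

Only samples labeled with a demonstrably cell-binding fusion will qualify. Our default will carry APEX2 at Tau's C-terminus, because the existing arrangement can abolish binding even with the repeats preserved. Occlusion of an N-terminal binding region is the likely, though unconfirmed, explanation.

Both orientations and unfused enzyme will first be titrated on neuroblastoma cells at equal molarities bracketing 200 nM, without serum, for 30 minutes at 4 °C. Following cold washes, retained protein and inputs will be immunoblotted. A fusion passes if its signal minus the unfused enzyme's signal increases with concentration.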